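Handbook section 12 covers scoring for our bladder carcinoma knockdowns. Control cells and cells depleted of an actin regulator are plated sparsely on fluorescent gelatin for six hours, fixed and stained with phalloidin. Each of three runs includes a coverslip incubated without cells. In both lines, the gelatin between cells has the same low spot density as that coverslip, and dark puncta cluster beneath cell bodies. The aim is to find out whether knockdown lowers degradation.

Score degradation beneath the cells in the usual way.

1. Outline cells from their actin and count underlying spots blind, since this is where the digestion lies.
2. Report the percentage of cells that degrade and spots per degrading cell, which distinguish how many are active from how active they are.
3. Compare lines across the three runs, because these are the independent replicates.

Separate distant scoring and live tracking matter when released protease or migrating cells leave spots elsewhere. Here the surrounding gelatin matches the blank, so neither is needed.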